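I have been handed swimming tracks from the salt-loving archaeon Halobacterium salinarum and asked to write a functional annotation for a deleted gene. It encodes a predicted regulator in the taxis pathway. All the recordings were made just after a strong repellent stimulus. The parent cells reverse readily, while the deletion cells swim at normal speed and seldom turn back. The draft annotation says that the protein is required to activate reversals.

Could these cells have too much signal? In Myxococcus, losing the FrzE receiver brake raises reversals under weak stimulation but nearly abolishes them under strong stimulation, probably through over-signaling. I have no evidence that this archaeon does the same, but recordings at one strong stimulus cannot exclude it.

I need the parent, the deletion and a kinase null tested from no stimulus through the parent's plateau, with close spacing around half the plateau stimulus. I will verify real reversals, divide by tracked time in matched windows, and let the curves take any shape. A mutant that starts above its parent and then drops below would suggest a missing inhibitor.

Then comes the most informative test, which is to weaken the pathway in that mutant. I would remove a nonessential amplifier, if one is available. Returning reversals would favor excess signal, whereas insufficient signal predicts no rescue. I would also try genetic activation to exclude damage from the stimulus.

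For now, I will annotate the protein as affecting reversals and leave its sign open.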